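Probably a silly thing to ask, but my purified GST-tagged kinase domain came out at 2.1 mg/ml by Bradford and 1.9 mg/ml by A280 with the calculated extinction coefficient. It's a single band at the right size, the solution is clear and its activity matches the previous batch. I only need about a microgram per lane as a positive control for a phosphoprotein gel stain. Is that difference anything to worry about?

No, that is good agreement. The readings differ by about 10%, which is normal for these methods: Bradford depends on how your protein binds the dye compared with the standard, while A280 relies on a calculated extinction coefficient. With a single band, a clear solution and the expected activity, there is no reason to measure again.

Call it 2 mg/ml, so a microgram is 0.5 microlitres. As that is awkward to pipette accurately, I would make a loading stock.

1. Mix 5 microlitres of protein with 70 microlitres of water and 25 microlitres of 4x reducing sample buffer to give 0.1 mg/ml.
2. Heat as usual and load 10 microlitres per lane.
3. Freeze the rest in single-use aliquots, so each gel gets the same control.

For your records, note the A280 value and use the same method for future batches.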